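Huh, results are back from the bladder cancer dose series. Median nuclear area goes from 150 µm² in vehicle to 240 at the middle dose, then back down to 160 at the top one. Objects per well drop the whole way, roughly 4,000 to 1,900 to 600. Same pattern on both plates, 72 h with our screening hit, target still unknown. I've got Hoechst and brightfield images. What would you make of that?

My best guess is that the middle dose stops cells dividing while they keep growing, and the top dose kills or stalls them before they can enlarge. With counts at 15% of vehicle, 160 µm² is very unlikely to mean recovery.

The enlargement could reflect S/G2 arrest from replication stress or DNA damage, polyploidy after failed division, or early senescence. For the reversal, I'd consider these in order:

- The enlarged cells die and detach, leaving smaller survivors and condensed nuclei. Look for rounding and debris in brightfield.
- A second activity at high concentration causes earlier arrest or general toxicity. Intact, attached cells with 2N DNA would fit that.
- Fragments or precipitate are counted as nuclei, or large nuclei are split or excluded. Check the overlays and size limits.
- Some cells remain but lose their Hoechst signal, as can happen at a high dose, and drop out of both the count and the median. Overlay the nuclear masks on brightfield. If bodies lack nuclei, count by body and report the fractions with undetectable or fragmented nuclei alongside area. Try another DNA dye after fixation before concluding that the DNA is gone.

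Start with your existing images. Plot background-subtracted integrated Hoechst intensity against area for each nucleus, using unsaturated images and the vehicle G1 peak as 2N. At the middle dose, accumulation between 2N and 4N suggests replication stress, 4N suggests G2 arrest or mitotic slippage, and 8N with lobed or multiple nuclei suggests failed division, as with Aurora B inhibition. At the top dose, see whether the median hides a mixture of tiny and huge objects.

Next, I'd run eight twofold dilutions spanning these doses, with matched DMSO, at 24, 48 and 72 h:

- Fix a plate at dosing, since ending with fewer cell bodies than you started with demonstrates net cell loss.
- Image with propidium iodide before washing, so you catch loose dead cells.
- In parallel wells, give 10 µM EdU for an hour and stain for γH2AX and phospho-histone H3 to distinguish replication arrest, damage and mitotic arrest.
- Include etoposide at about 1 µM and barasertib-HQPA at about 100 nM as reference phenotypes.

If top-dose nuclei enlarge early and then vanish, one mechanism could explain everything. Either way, pursue the target near the middle dose, where general toxicity will confuse things least.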